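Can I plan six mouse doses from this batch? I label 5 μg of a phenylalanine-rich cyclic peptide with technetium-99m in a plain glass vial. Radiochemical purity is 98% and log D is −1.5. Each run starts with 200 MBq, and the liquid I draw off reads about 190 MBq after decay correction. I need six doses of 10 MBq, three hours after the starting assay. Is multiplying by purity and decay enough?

**Best answer:** Yes. A few micrograms of a peptide with hydrophobic residues can leave most of the activity on untreated glass, even with a negative log D. That would call for silanized vials and a little more carrier peptide. However, you assayed the withdrawn liquid, and 190 out of 200 MBq is 95% recovery, so your vial is keeping very little.

Keep your vial and peptide mass. Usable activity is starting activity × recovery × purity × decay factor, or 200 × 0.95 × 0.98 × 0.71. That gives about 132 MBq, comfortably above the 60 MBq you need.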